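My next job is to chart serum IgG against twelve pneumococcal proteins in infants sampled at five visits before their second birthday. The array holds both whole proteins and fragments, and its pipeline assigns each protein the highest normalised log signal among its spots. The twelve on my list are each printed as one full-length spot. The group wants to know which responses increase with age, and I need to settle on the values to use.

Most people would start by plotting the pipeline's scores against age, and here that is right.

I would hesitate if these proteins were split into fragments. In that case one region can stay bright at every visit and conceal changes elsewhere, as happens with ZmpB in heavily colonised infants. Even a mean can stay nearly flat, and I would need individual fragment plots to decide whether to report regions separately.

But each of my twelve has a single spot. The maximum of one reading is that reading, and so is the mean. The pipeline isn't discarding anything when it picks the highest value, and there are no fragment pairs to compare. The fragmented proteins elsewhere on the slide aren't part of my question.

My results will describe binding to each whole protein as printed, without resolving its regions. I'll take the scores as supplied, plot each infant's five visits, and estimate the twelve age trends in the usual way, allowing for repeated samples from the same child.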